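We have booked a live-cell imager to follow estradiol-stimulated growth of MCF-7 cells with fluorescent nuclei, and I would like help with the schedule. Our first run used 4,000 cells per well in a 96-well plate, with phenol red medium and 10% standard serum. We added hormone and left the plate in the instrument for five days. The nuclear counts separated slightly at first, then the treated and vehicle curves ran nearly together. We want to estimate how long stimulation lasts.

Build a daily medium exchange into the imaging schedule. An undisturbed plate collects cell-secreted factors that support growth and suppress the estradiol response, whichever instrument does the counting. The fading may therefore reflect aging medium, and it does not establish saturation by serum estrogen.

Begin with 1,000 cells per 100 µL. After attachment overnight, prepare 1 nM estradiol by adding 5 µL of 1 µM stock to 5 mL of fresh, warm medium, and prepare a solvent control. Withdraw essentially all the old medium, working in small groups of wells, and gently add 100 µL of the appropriate mixture. Pause between scans to repeat this every 24 hours in both groups. Injecting more hormone or starting with a larger volume is no substitute.

Compare images before and after exchanges to catch detached cells. Support for this schedule comes mainly from three-day MTT assays in one laboratory, so validate five-day imaging at two densities, with exchanged and undisturbed wells. Normalize each to its own vehicle curve, and interpret only the subconfluent period.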